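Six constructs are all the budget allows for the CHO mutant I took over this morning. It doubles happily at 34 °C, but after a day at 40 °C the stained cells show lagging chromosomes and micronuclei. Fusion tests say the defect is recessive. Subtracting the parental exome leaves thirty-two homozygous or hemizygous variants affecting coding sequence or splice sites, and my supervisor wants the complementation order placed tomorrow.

The usual first move would be to cross out the truncations and sort the missense changes by essentiality and predicted instability. That bets all six constructs on a protein that fails when heated. Yet these cells might be missing a protein altogether, one that chromosome segregation can do without until the temperature rises. Its gene could look entirely dispensable in databases compiled at 37 °C.

I will let the lagging chromosomes shorten the list instead. Among all thirty-two variants, I will flag genes involved in kinetochores, cohesion, spindles and adjacent mitotic events. An early frameshift in a nonessential gene qualifies, as does a damaging substitution there, even if a paralog exists. Conserved substitutions in essential genes qualify too. The strongest matches of each type go first, and I will split leftover slots between the types because their relative frequency is unknown.

Rescue by the normal cDNA but not the mutant version will identify the gene. A parental knockout isolated at 34 °C, then warmed with and without add-back, will test whether absence alone explains the trait.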